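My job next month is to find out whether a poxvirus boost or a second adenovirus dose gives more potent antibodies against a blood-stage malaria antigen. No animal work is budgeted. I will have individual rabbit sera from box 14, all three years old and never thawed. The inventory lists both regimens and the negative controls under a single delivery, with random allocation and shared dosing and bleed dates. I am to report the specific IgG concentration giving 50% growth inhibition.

Sera like these come from splitting one batch of rabbits among regimens, taking the groups through the schedule side by side and freezing the bleeds together. Each tube therefore reflects its regimen, its animal and whatever was common to that study.

Do I need to ask for new rabbits? I would if one regimen were represented by a different study. With a vectored malaria vaccine, potency per microgram can move two- to threefold between cohorts on the same regimen, and reassaying doesn't remove the difference. There is little evidence on how often that happens, and the cause is unknown. But the inventory shows one delivery and one calendar, and the storage is shared too. These groups are concurrent, however old the tubes are.

I'll purify IgG from each serum and assay everything together, spreading the regimens evenly over the plates. I'll scale concentrations by each rabbit's specific-to-total IgG ratio and interpolate individual EC50s, giving lower bounds where inhibition stays below 50%. I'll report the ratio, its confidence interval and the specific IgG levels. Box 14 is all I need.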